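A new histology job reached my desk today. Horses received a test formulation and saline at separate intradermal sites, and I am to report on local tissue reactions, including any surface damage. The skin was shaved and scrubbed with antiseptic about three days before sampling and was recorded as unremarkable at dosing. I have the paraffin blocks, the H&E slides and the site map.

I should not count on clean controls. Horse skin can look fine three days after that preparation and still be ulcerated under the microscope. Even at saline sites, I should expect focal ulcers with macrophages beneath them and a mixed, mainly lymphocytic perivascular dermatitis.

I will confirm that all sites were prepared alike, then ask for prepared but uninjected skin, untouched skin and any vehicle-only animals. Working blind, I will grade the epidermis and both dermal layers separately. For a finer dermal comparison within each horse, I will average calprotectin-positive myeloid cells over five random fields per layer, avoiding epidermis and hair sheaths because they stain too.

My conclusion needs the most care. Comparable ulcers across prepared sites implicate the preparation, and only damage above that level implicates the formulation. If controls and treated sites are equally ulcerated, I must leave epidermal safety unresolved.

Little is known about healing time. For the next round, I will suggest pilot biopsies to test whether gentle clipping, with shaving delayed until sampling, avoids the injury.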